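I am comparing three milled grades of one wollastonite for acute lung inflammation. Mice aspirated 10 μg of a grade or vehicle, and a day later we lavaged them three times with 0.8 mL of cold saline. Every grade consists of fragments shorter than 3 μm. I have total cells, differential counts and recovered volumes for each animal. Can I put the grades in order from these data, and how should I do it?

Yes, rank them by lavage granulocytes. That measure can mislead when long fibres produce congestion, cell aggregates and thickened interstitium, which may prevent cells from washing out. Such comparisons need sections of unlavaged lung before an order can be trusted. Your grades are all one material with nothing longer than 3 μm, so the long fibres behind that concern are absent, and you need not dose more mice for histology.

For each animal, multiply total recovered cells by the granulocyte fraction. Use this absolute number, since percentages alone hide differences in cell yield. Look through the recovered volumes for leaks or failed washes, and apply your usual exclusion rule equally to all groups.

Plot the individual values, then compare the grades with vehicle and with one another, allowing for multiple comparisons. Report the order with confidence intervals, and say where the data cannot separate two grades. Describe the result as acute inflammation at this dose. Long-term safety is a separate question that also depends on biopersistence and exposure.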